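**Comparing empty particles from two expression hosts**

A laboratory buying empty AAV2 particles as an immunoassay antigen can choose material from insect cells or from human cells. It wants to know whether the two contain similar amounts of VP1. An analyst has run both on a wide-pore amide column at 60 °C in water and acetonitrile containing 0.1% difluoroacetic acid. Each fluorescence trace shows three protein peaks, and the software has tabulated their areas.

The comparison should be made with the column near 25 °C. Although heat is customary for intact proteins, partitioning into the water-rich layer of a HILIC phase is thought to release heat. Warming therefore reduces retention, and AAV2's VP1 crowds into the VP2 peak behind it. At 60 °C, the measured VP1:VP2 ratio may be only about half its value on a cool column, even when the peaks are recognizable and their areas precise. Treating both materials identically offers no guarantee that the error cancels, since the misplaced area depends on the sizes of the neighboring peaks.

Repeat both separations cool, with a shallow gradient and enough time for later elution. From the resolved peaks, calculate copies per particle as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is area and W is the number of tryptophans. Check any difference between hosts by intact mass spectrometry, remembering that neither detector gives absolute composition.

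This temperature has not been established across materials and columns. Confirm it by running one antigen at 25, 45 and 60 °C and selecting the best VP1/VP2 resolution with acceptable recovery and carryover.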